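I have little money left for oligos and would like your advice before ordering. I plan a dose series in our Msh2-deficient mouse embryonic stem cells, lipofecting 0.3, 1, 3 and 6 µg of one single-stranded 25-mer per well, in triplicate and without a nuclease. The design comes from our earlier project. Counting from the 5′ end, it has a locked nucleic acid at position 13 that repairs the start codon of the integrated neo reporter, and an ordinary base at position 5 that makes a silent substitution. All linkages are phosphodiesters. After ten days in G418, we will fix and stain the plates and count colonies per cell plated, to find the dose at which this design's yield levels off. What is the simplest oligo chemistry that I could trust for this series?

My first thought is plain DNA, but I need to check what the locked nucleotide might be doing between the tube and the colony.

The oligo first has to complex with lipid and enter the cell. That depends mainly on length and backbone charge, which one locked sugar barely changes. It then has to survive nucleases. A locked residue might shield the correcting base as the ends are chewed back, and that benefit would not depend on Msh2. I cannot tell how large it would be. Since you want the dose at which this particular design levels off, removing it could give you a good curve for the wrong molecule. The locked base stays.

Does the same worry mean that position 5 needs protecting? It sits near an end and could well be trimmed away. But a cell survives G418 because position 13 has repaired the start codon, and a stained colony looks the same with or without the silent change. Any effect of that mismatch on yield belongs to the design, which is identical at every dose. Phosphorothioates would spend your money on something you never score.

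You need (0.3 + 1 + 3 + 6) × 3 = 30.9 µg, which one small synthesis should cover. I would order it exactly as designed, with one locked base and phosphodiester linkages throughout. My one precaution is to check survival without G418 at each dose, so that toxicity does not pass for saturation. I am confident in the chemistry, though the plateau may lie beyond 6 µg.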